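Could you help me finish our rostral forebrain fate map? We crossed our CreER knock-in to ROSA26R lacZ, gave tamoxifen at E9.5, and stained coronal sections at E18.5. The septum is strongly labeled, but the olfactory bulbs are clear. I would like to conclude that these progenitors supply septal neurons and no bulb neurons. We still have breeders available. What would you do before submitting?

Hold the bulb claim, because descendants that never recombined or do not express lacZ would also look clear.

1. Put your effort into recombination first. With an appropriate driver, ROSA26R labels the bulb and most adult forebrain neurons. Each pulse marks cells roughly 12 to 48 hours later, so yours may have missed the relevant window. Compare E8.5, E9.5 and E10.5 dosing, verify Cre expression in the progenitors, and excise any neomycin cassette in the driver.

2. Test the reporter in your own lineage, since labs get mixed results. ROSA26R seems to leave some Fgf8-CreER and Fgf17-CreER neurons unmarked even at your collection age, although the evidence is qualitative and the cause unresolved. Set up separate ROSA26R and Tau-lox-STOP-lox-mGFP-IRES-nLacZ crosses with identical dosing, and compare corresponding E18.5 sections. Expect no progenitor signal from Tau.

3. If only Tau labels the bulb, suspect a ROSA26R false negative, and verify the label with no-tamoxifen animals and Cre in situ hybridization. If both stay clear, report no detectable contribution with that driver, schedule and reporter pair.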